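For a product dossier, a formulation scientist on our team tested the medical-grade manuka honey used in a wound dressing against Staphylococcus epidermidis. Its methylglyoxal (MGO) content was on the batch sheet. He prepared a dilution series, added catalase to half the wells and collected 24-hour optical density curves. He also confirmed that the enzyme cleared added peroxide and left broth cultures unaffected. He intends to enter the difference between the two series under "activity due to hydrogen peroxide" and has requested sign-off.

That entry could give peroxide too much credit and undersell the honey's non-peroxide activity. Catalase can shorten the lag caused by MGO even when no honey is present. His checks show that the enzyme works and leaves normal growth alone, but they say nothing about this effect.

Before sign-off, he should rerun the plate with a sugar solution that mimics honey and carries the batch's MGO level. It needs the same dilutions and the same catalase split.

The comparison should use lag, because slowed cultures generally finish at normal density. He should read off when each curve passes 10% of the untreated blank-corrected maximum and deduct the time for broth with matching enzyme treatment. Curves still below threshold at 24 hours cannot be subtracted.

At each dose, the hours catalase saves in honey, divided by the honey's original delay, give the upper estimate of peroxide's share. Deducting the hours saved in the MGO mimic before dividing gives the lower estimate. If the two savings agree within replicate error, the dossier cannot claim peroxide activity. These bounds have not been validated, so a direct peroxide assay should support them.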